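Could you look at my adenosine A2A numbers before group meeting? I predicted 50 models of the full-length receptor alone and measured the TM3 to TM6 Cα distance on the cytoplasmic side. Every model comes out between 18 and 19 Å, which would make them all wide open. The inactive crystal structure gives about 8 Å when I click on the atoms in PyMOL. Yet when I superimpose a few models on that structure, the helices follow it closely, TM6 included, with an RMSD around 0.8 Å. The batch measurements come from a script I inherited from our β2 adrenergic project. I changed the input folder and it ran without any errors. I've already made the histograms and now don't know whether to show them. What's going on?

The script is almost certainly measuring the wrong residues, probably because it still uses β2 numbering. Models whose TM6 overlays the inactive structure can't also be 10 Å more open, so hold back those histograms.

β2 scripts usually measure from Arg131 (3.50) to Glu268 (6.30) or Leu272 (6.34). Those numbers all exist in A2A, so you would get no error, but they fall in TM4 and near the extracellular end of TM7.

Here is what I'd do before the meeting:

1. Open one model in PyMOL and click the same two atoms you used in the crystal structure. I expect about 8 Å. Then measure the pair named in the script. Getting 18 to 19 Å confirms the cause.

2. Change the script to the A2A equivalents, which are Arg102 (3.50) and either Glu228 (6.30) or Ala232 (6.34). Use the same pair for models and references, since the two give different distances.

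3. If the numbers were already right, check how the script selects atoms. It may count positions in a list, use fixed atom indices or apply an offset left over from the β2 construct. Also check that the plot isn't reading an old β2 results file.

4. Run the corrected script on an inactive structure such as 4EIY and an active one such as 5G53, choosing the receptor chain. It should match your manual measurements and give a clearly larger distance for the active one.

5. Rerun all 50 models and redraw the histogram with both reference distances marked. Inspect any outliers, since you have only overlaid a few models and some could be more open.

Have the script print the filename, residue names and numbers beside each distance, and stop if the residues aren't the expected ones.

If time runs out, show the overlay with a few manual distances, and say that the models checked so far look inactive at TM6.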